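Evidence that a process is under way overstates success whenever a later step can fail separately.

In malaria parasites arrested before forming daughter cells, fluorescent DNA spots can outnumber the nuclei seen with a conventional stain. Possibly, several separated chromosome sets share one undivided nucleus. Calling each spot a nucleus could therefore credit the parasite with a division it never completed.

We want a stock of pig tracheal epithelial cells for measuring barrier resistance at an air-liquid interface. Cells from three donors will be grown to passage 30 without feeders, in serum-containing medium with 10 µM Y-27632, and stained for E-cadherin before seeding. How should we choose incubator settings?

A junction protein is only a prerequisite for a barrier, so staining may overrate the stock. The cases match in logic, though not in mechanism.

- **The early sign:** separate DNA spots correspond to E-cadherin-positive cells.
- **The real outcome:** divided nuclei correspond to a lasting barrier.
- **The direct test:** imaging the nuclear envelope corresponds to following resistance for weeks.

Knowledge of cells from below the pig trachea tells us which setting to suspect. Expanded this long at ambient oxygen, they stain normally but almost always fall apart during differentiation, at either high or low oxygen. Expanded at 2% O₂, they can hold a barrier. The reason is unknown, and the same behaviour in tracheal cells is plausible but untested.

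Grow the main stock at 2% O₂ from isolation, with an ambient comparison from each donor. At passage 30, seed 200,000 cells/cm² and differentiate both at ambient oxygen, retaining Y-27632. Follow them for at least three weeks, and choose the expansion condition whose inserts stay attached and sustain their resistance.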